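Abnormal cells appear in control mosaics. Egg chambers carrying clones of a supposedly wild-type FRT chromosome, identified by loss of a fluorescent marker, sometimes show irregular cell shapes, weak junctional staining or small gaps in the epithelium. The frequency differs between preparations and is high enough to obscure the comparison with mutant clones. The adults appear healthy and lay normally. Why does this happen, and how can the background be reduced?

The likeliest cause is mechanical damage during dissection. Torn follicle cells leak their soluble marker and lose some polarity and junctional staining, creating false clones that mimic polarity mutants. That fits both the variation between preparations and the healthy adults.

To check, process siblings that carry the marker but cannot make clones, fixing half the ovaries intact and handling half as usual. Marker-negative patches that increase with handling confirm damage.

Reduce it by holding ovaries only at the oviduct end, fixing promptly in 4% formaldehyde for 15 to 20 minutes, and separating ovarioles afterwards with needles. Pipette only after fixation, using 1000 µl tips, and mount with spacers. Some damage will remain, so suspect patches with residual marker, condensed DNA or dimmed adjacent nurse cells. Score blind, with identical exclusion rules for all genotypes, and require a brighter twin spot for recently induced clones, ignoring the naturally bright polar and stalk cells. Positive marking with MARCM is a good fallback, since damage cannot create a labelled clone. However, actin-Gal4 may overcome Gal80 and label non-mutant cells from stage 6, so check flies lacking FLP before scoring those stages.

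If defects persist only in true clones, suspect a background mutation on the FRT arm, which heterozygous adults would tolerate. Switch to an independent, isogenised FRT chromosome, and check whether the mutant shares the problem. If they instead occur regardless of marker and track with heat shock, shorten the shock and allow longer recovery.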